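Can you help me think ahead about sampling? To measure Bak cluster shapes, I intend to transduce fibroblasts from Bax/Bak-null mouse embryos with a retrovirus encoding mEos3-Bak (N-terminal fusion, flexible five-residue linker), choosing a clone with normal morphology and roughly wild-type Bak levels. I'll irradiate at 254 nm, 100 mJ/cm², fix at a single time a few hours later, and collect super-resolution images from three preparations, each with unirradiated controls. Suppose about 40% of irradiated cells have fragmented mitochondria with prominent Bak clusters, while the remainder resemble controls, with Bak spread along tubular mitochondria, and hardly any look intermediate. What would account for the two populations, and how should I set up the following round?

One possibility to weigh is that mEos3 impairs Bak, leaving some cells unable to respond. To explain your pattern, it would have to disable Bak in 60% of a clonal population while sparing the rest. Yet the fusion reaches mitochondria, stays dispersed without irradiation, and clusters alongside fragmentation in cells with no other Bax or Bak. A modest change in timing is possible, but serious loss of function is unlikely.

Timing explains the split more readily. Cells take variable times, often hours, to reach the apoptotic threshold, after which Bak activation and fragmentation occur within minutes. As a rough example, a ten-minute transition with onsets spread over five hours would catch only about 3% midway. Detachment of the earliest responders could make 40% an underestimate, but would not create the two populations.

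You are most likely seeing cells before and after a rapid, asynchronous commitment to apoptosis. Keep the clone and dose, and use a short time course to find the best yield of attached, clustered cells. Co-stain for cytochrome c and measure shapes in cells that have released it, analysing the others separately. If you want intermediates, follow cells live and fix at the onset of fragmentation.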